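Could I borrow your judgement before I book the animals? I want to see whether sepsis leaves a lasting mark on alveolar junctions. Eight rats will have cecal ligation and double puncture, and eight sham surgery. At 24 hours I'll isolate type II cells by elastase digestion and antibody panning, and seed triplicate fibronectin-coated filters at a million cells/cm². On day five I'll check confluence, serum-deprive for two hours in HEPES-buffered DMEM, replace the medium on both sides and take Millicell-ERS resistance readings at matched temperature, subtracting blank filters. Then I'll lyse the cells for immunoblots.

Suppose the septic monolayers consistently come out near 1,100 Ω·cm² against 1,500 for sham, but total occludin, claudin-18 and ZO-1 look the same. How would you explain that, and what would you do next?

Resistance across a tight alveolar monolayer reflects how easily small ions cross, both between the cells and through their membrane channels. The route between cells depends on which claudins sit in the junctional strands and how continuous those strands are. A whole-cell blot counts a protein equally whether it is at the junction or in an endosome, so your two results are quite compatible.

Could the handling produce the gap? Serum withdrawal and fresh medium can both shift resistance, but the groups get the same treatment, with temperature matched and blanks subtracted. A consistent drop of about 27% across rats, with triplicates averaged for each animal, would be a real difference between the cultures, persisting five days after the cells left the septic animal. At 1,100 Ω·cm² the monolayers are still tight, so I'd be looking for a modest change.

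My first guess would be a different claudin mixture. Less claudin-4, or more claudin-3 or claudin-5, could loosen an alveolar barrier while your three proteins stay level. My second would be redistribution, with the same amount of protein but less of it assembled at cell borders, perhaps through altered phosphorylation or actomyosin tension.

I'd therefore probe the same lysates for claudins 3, 4 and 5, and stain parallel filters for claudin-4, claudin-18, occludin and ZO-1, scoring border intensity and continuity blind. Then I'd measure the flux of fluorescein and a larger dextran. Increased dextran passage would point to breaks in the seal. Unchanged flux would point to a change confined to small ions, and dilution potentials and amiloride would help separate claudin pores from sodium channels.

Go ahead and book the animals, and seed a few extra filters per rat if yields allow, so that the staining and flux come from the same cohort.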